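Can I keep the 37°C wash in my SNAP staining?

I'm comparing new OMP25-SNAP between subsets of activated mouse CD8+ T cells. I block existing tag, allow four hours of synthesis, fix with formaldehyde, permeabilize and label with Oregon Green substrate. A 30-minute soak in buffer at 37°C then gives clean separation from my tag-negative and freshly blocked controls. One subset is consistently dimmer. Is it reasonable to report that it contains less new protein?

Your signal comes from tag that was made after the block and was still present when you fixed the cells. The substrate attaches covalently to that tag, and the soak lets unbound dye diffuse away. A dimmer subset therefore has less labeled new protein, once background is accounted for.

A warm washout causes trouble when activated T cells are labeled alive. They keep sending mitochondria to lysosomes during the rest, so cells with rapid turnover lose fluorescence before it is recorded. Yours were fixed before they met the dye. They cannot carry out autophagy during the soak, and there is no reason to shorten it or add a bafilomycin chase.

Keep your protocol. Fix, stain and wash all samples alike, gate single cells, and subtract the corresponding tag-negative median from each subset's median. Continue using the freshly blocked sample to confirm that old protein is not being labeled, and compare subsets across biological replicates. Your proposed wording is appropriate, since the measurement describes new protein accumulated over those four hours.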